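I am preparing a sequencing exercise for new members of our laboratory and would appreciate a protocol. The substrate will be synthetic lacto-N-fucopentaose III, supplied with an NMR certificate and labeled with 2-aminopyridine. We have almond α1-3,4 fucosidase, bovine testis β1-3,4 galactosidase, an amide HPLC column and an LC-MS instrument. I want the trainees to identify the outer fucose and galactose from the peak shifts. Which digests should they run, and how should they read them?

The standard sequential digest will do this. The case that needs extra care is a glycan assigned a Galβ1-4Gal cap, as in the free glycans of zebrafish eggs. Those can resist both enzymes, to an extent not yet measured, so a stationary peak proves nothing about absence. Your substrate is certified lacto-N-fucopentaose III, which has an uncapped Lewis x end and no hexose unaccounted for. The usual reading applies.

1. Run the untreated material by HPLC and LC-MS. Record its retention time and confirm the composition Hex3HexNAc1dHex1.

2. Prepare four equal aliquots in the buffer recommended by the enzyme supplier. They are for a blank, fucosidase alone, galactosidase alone, and the two enzymes in sequence.

3. Add the normal dose of fucosidase to the second and fourth tubes. Incubate all four overnight at 37 °C.

4. Heat the tubes briefly to stop the reaction, and let them cool. Add the normal dose of galactosidase to the third and fourth tubes, adjusting the buffer if needed, and incubate overnight again.

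5. Stop the reactions, spin out the protein, and analyze all four samples on the same gradient.

6. Compare each trace with the blank. Fucosidase alone should remove one fucose, about 146 Da, giving labeled lacto-N-neotetraose, which elutes earlier. The sequential digest should remove a further 162 Da, corresponding to one galactose. The inner galactose stays because GlcNAc covers it.

7. Have the trainees explain the tube with galactosidase alone. It should show little or no change, because the neighboring fucose hinders the enzyme. This is why fucosidase comes first.

If the sequential digest is incomplete, check the buffer and the age of the enzymes, then repeat it. There is no reason to buy a capped standard or try tenfold doses. Have the trainees read the two successive shifts as the loss of the Lewis x fucose and then its terminal galactose.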